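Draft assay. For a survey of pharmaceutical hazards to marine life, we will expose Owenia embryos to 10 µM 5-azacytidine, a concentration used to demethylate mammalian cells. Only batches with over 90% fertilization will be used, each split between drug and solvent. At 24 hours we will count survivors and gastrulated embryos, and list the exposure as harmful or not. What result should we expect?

Comments. Unfertilized eggs won't masquerade as widespread arrest, given the batch criterion.

The dose is imported from a distant organism, and imported treatments can injure without doing their advertised job. In Owenia, this one causes damage with no detectable fall in methylation, which would mislead anyone using the defects to infer what methylation does. Our listing, however, makes no claim about mechanism. An embryo that dies has been harmed whatever the state of its DNA, so the assay can proceed unchanged.

1. Expose the embryos and their solvent controls as drafted.
2. Count at 24 hours, expecting treated embryos to die or fail to gastrulate.
3. If they do, and the controls develop normally, list the exposure as harmful.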